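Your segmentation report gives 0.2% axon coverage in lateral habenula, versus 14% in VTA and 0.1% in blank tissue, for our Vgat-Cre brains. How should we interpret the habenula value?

Treat 0.2% as no convincing projection until you've looked at the raw images. It is only 0.1 percentage points above blank, a gap that autofluorescence or a few misclassified pixels could produce. The 14% in VTA shows that dense labeling is detected, but says little about sensitivity to sparse fibers.

Overlay the segmentation on the habenula in each brain. If it picks out specks, vessels or the ventricular edge, the value is background. If it follows continuous fibers in the same place across sections and animals, you probably have a sparse input. Check the boundaries too, since the neighboring stria medullaris carries passing axons, and averaging over the whole nucleus can dilute a small, dense patch.

For the numbers, compare habenula with blank within each animal, using mice as your replicates. A better baseline is the habenula itself in uninjected or Cre-negative brains processed with identical settings, because background varies by region.

If the result matters to your argument, immunostain spare sections for the fluorophore and take confocal stacks at 40x or higher. Branching, beaded axons would support innervation, although establishing synapses takes further evidence. Otherwise, report that "labeling in lateral habenula was near background (0.2% versus 0.1%)," and avoid calling the projection absent.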